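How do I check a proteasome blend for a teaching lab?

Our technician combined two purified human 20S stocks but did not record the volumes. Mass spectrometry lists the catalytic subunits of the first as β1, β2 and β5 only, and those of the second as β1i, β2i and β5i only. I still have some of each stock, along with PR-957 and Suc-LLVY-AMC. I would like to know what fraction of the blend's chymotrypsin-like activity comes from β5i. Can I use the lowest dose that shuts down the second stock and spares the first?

Best answer: Yes, that will work for your blend.

Calibrating on immunoproteasome causes trouble when a sample contains single intermediate proteasomes (β1–β2–β5i), as liver, kidney and small bowel can. These appear to need more PR-957 than the other β5i subtypes, although the evidence is limited to engineered human cells. Their surviving activity gets counted as constitutive β5, so for such samples you would set the dose on a single intermediate reference.

Your subunit lists rule this out. One stock is standard proteasome, the other is immunoproteasome, and assembled 20S particles do not swap catalytic subunits when mixed. All your β5i is therefore in the very enzyme you are calibrating on.

1. Dilute both stocks and the blend to the same proteasome concentration in the same buffer.
2. Titrate each stock with PR-957 from about 10 nM to 10 µM, including vehicle controls. Keep the solvent concentration and pre-incubation identical, for example 30 minutes at 37°C.
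3. Add Suc-LLVY-AMC, measure the linear rise in fluorescence, and subtract the rate of an enzyme-free blank.
4. Calculate inhibition at each dose as I = 1 − treated rate/vehicle rate.
5. Choose the lowest dose that fully blocks the immunoproteasome while sparing the standard stock. Going much higher will start to inhibit β5.
6. Assay the blend and both stocks together at that dose, in replicate.
7. Calculate the β5i share as f = (I_blend − I_standard)/(I_immunoproteasome − I_standard). This assumes that the activities add, and it corrects for any slight inhibition of β5.

You can assign the remaining share, 1 − f, to standard proteasome without buying another reference. Have your students report f as a share of activity. It need not equal the share of particles, because the two enzymes can cleave this substrate at different rates.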